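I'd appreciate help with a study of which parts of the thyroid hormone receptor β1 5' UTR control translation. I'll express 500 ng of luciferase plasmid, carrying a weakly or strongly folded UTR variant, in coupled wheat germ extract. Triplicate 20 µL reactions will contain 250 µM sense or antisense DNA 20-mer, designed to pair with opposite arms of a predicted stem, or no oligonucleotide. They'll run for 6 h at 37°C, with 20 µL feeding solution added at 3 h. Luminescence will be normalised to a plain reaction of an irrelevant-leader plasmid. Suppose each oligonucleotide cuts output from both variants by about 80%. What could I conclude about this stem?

Let's list what we are adding besides something to open a stem. Each oligonucleotide is DNA, so pairing with the transcript creates an RNA–DNA hybrid, and wheat germ extract contains RNase H, which cuts the RNA in such hybrids. With a huge excess of oligonucleotide and six hours of incubation, we should expect extensive cleavage. Both oligonucleotides pair with the message, one on each arm, so the one called sense is no negative control. Cutting can remove the leader and expose the remaining RNA to degradation, whichever way the stem was folded. That could readily account for a large loss from both variants.

Now we work out the dose. A 20-mer at 250 µM supplies about 5 mM nucleotide, or roughly 1.5 mg/mL of DNA. The extract has only a few millimolar magnesium, and both transcription and translation are sensitive to how much remains free. That much polyanion can bind magnesium, polyamines and proteins, including the polymerase, and may bring salt with it. Feeding only halves its concentration after three hours. Nonspecific inhibition could therefore also reach 80%, and our reference reaction cannot correct for it because it contains no oligonucleotide.

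Then we look at the pattern. If opening an inhibitory stem were the main effect, we would expect output to rise, especially from the strongly folded variant. Equal falls with either oligonucleotide on either variant fit cleavage or general inhibition much better.

So we can conclude essentially nothing about the stem, including whether it promotes translation. To separate the artefacts, we should add a scrambled 20-mer, test each oligonucleotide on the irrelevant-leader plasmid, and examine the RNA for cleavage. To test the stem itself, we should translate equal amounts of premade capped RNA carrying disrupting and compensatory mutations, or titrate fully 2′-O-methyl oligonucleotides, which do not recruit RNase H, at low micromolar concentrations or below.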